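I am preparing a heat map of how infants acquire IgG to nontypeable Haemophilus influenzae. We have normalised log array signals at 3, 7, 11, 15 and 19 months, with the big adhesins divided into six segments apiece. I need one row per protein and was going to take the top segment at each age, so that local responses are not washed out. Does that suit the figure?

Use the mean of all six log signals for any adhesin whose top segment stays high and flat while the others change. A segment can level off early, either biologically or at the scanner's limit, and its row would then be one unbroken colour despite a developing response. Confirming that the same segment always leads would offer no protection, since a stuck segment does just that.

To find these adhesins, correlate the fifteen segment pairs across ages within each infant, and average over pairs and infants. Look hardest at strongly bound proteins whose average resembles that of background proteins. Then draw the segment curves and check raw intensities. The pattern has little documentation beyond one protein family, so confirm it in your own data.

When averaging, retain the bright segment and use the same six in every column. If the other five rise equally, the row shows five sixths of their rise. If few rise, it may remain almost uniform, so add a panel separating the leader from the rest. Your original score is fine for parallel segments or a lone unsaturated responder.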